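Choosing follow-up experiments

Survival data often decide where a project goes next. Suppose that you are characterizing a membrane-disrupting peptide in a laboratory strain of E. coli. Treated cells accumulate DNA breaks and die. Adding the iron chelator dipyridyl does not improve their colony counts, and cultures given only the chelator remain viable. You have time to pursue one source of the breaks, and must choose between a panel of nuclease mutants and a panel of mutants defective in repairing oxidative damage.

First establish whether dipyridyl lowered the radical signal in peptide-treated cells. Measure hydroxyphenyl fluorescein by flow cytometry for peptide and solvent, with and without chelator, including unstained controls. Dipyridyl that cells tolerate alone can intensify the signal, DNA breakage and death caused by a membrane-active agent, so unless the signal falls, failed rescue favors neither panel. With other agents it protects, so test yours.

Then compare killing, signal and breaks with and without oxygen, omitting chelator. Breaks that persist anaerobically justify investigating nucleases, whereas breaks that disappear favor the oxidative repair panel.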